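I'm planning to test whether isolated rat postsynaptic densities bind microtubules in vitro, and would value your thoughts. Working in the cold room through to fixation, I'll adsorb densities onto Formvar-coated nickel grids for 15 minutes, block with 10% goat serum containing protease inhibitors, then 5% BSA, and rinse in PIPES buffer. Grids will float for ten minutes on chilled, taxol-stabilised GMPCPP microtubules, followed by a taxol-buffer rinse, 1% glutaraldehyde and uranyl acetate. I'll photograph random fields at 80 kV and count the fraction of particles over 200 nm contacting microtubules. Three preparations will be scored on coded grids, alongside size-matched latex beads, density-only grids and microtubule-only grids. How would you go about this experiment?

Cold is the first thing to weigh, because ordinary microtubules would disassemble during a chilled incubation and give a false negative. These, however, are built with GMPCPP and further stabilised with taxol, a combination that should comfortably survive ten minutes in the cold. Taxol remains in the rinse, and fixation precedes the acidic uranyl stain. Binding may be slower at this temperature, so a negative result would apply only to these conditions.

Goat serum brings more than blocking protein. Its proteases could damage exposed scaffold proteins, but inhibitors and low temperature limit that. Its calcium could destabilise microtubules, but the BSA step and PIPES rinse intervene before they arrive. Serum gelsolin might trim residual actin, although the core scaffold of an isolated density does not depend on intact actin filaments. Adsorbed serum proteins could also make surfaces sticky, which should show on the similarly blocked beads and microtubule-only grids. Nickel is unlikely to react appreciably during these short incubations, and PIPES has no primary amine to consume glutaraldehyde.

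Apparent contact could also arise without binding. Microtubules may land across particles by chance or catch on them as liquid is withdrawn, and fixation would preserve those encounters. Rinsing first removes most free polymer, while size-matched beads estimate the remaining contribution, even though latex does not reproduce the surface chemistry of a density. Density-only grids reveal filaments carried over from the brain, and microtubule-only grids reveal tubulin, serum or stain aggregates large enough to be counted. The 200 nm threshold suits densities, which are typically a few hundred nanometres across.

None of these risks appears strong enough to justify altering the design, and it is reasonable to go ahead as planned with fair confidence. A contact fraction consistently above that of the beads would support binding by isolated densities in vitro.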